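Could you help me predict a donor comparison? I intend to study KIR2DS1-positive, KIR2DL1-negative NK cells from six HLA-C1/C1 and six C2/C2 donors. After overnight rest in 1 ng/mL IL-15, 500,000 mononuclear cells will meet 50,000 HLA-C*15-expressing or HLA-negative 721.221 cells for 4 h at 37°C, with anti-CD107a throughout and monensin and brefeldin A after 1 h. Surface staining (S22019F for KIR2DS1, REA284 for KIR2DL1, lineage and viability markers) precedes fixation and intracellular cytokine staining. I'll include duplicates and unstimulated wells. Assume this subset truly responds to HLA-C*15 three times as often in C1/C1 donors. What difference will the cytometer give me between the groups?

We gate on KIR2DS1 after it has met its ligand, so let's ask whether responders could vanish from the gate. Its binding to HLA-C is weak and short-lived, so ligand is unlikely to keep blocking S22019F after washing. Some internalisation is possible, but dimmer cells generally remain countable.

Would any loss cancel between groups? Suppose the true rates are 30% and 10%, and we lose a generous 30% of responders from each. We would read about 23% and 7%, still roughly threefold. Erasing the difference would require losing about three quarters of the C1/C1 responders and none of the C2/C2 responders, which is implausible. We can check subset frequency and brightness against unstimulated wells.

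The groups also differ in education through other receptors, so their responses to HLA-negative targets need not match. That affects how much we attribute to KIR2DS1 itself, but not our ability to count responding cells. Spontaneous background matters little too, since two extra points in each group would give about 2.7-fold before subtraction.

We should therefore see roughly three times the frequency of responding cells in C1/C1 donors against HLA-C*15 targets, after subtracting unstimulated wells, with the HLA-negative responses reported alongside.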